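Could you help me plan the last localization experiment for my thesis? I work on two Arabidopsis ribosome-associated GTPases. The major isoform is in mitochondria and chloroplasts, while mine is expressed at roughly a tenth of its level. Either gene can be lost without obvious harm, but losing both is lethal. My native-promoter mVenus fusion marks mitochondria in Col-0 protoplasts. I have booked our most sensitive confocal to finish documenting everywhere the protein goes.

Get a verified knockout of the major isoform before that session. While it is present, even a better detector may miss a chloroplast pool of yours. Introduce your existing construct into knockout and Col-0 protoplasts in parallel, and image them identically a day later, using untransfected cells to establish chlorophyll background. Also test a strong-promoter version in Col-0. Chloroplast labeling in both the knockout and the overexpressor supports targeting, although it does not measure the wild-type pool. This advice rests on one paralog pair, so check whether restoring the major isoform reverses any change.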